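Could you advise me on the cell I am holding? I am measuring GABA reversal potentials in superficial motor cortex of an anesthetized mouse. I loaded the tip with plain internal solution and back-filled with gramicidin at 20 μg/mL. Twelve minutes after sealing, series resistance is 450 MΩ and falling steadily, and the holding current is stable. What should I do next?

Keep the cell and allow the usual 30–60 minutes. Long waits waste time when warm, fresh gramicidin at 80 μg/mL meets the membrane from the outset, because useful cortical patches then open within about 10 minutes. Your pipette holds a quarter of that concentration, and it must first diffuse through the plain solution in the tip. A high resistance at twelve minutes is therefore expected.

Continue the test pulses, watch the seal, and begin your GABA measurements when resistance flattens out below 100 MΩ.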